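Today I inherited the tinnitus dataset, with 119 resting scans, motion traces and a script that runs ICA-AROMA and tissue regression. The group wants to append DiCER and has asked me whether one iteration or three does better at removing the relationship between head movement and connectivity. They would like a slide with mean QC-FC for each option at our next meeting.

One number per option could mislead us. AROMA's decomposition begins randomly, DiCER enlarges the resulting differences, and 119 people won't wash them out. Chance alone could reverse a close ranking.

I'll generate ten differently seeded decompositions per scan and confirm that they differ. Each goes separately through tissue regression, both DiCER settings, filtering and connectivity, giving ten cohort QC-FC results per option. My slide will show the average and extremes of the signed mean and median absolute value. If the order flips between repetitions, I'll say so.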